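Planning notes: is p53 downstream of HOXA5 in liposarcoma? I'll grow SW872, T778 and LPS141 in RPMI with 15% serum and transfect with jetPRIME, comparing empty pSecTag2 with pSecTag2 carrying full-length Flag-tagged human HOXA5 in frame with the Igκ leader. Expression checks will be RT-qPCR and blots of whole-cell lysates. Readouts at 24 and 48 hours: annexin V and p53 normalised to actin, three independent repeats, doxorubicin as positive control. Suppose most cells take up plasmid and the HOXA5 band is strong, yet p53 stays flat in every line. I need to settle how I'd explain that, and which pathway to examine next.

Before interpreting flat p53, I'd trace where your HOXA5 ends up. It is a transcription factor, so it has to reach the nucleus to act on the TP53 promoter. pSecTag2 is a secretion vector, and an in-frame Igκ leader directs the nascent protein into the endoplasmic reticulum. Once it is in the lumen, its nuclear localisation signal is hidden from the import machinery, and it will be retained, degraded or secreted. A little might escape targeting, but this leader is efficient, so I'd expect most of the protein never to meet DNA.

Your checks would miss this. RT-qPCR shows that the transcript is made, and whole-cell lysates include the ER and Golgi, so a strong band is compatible with almost no nuclear HOXA5. Doxorubicin shows that p53 can be stabilised by DNA damage, but says nothing about HOXA5 activity. Even increased annexin V could reflect ER stress from the misdirected protein.

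The p53 status of the lines also matters. SW872 carries mutant TP53, and T778 and LPS141 have amplified MDM2, which could blunt a rise in p53 protein despite increased transcription. That is a good reason to measure TP53 mRNA too, but it only becomes testable once HOXA5 is in the right compartment.

I'd therefore attribute flat p53 to HOXA5 being sent into the secretory pathway. It would not show that HOXA5 acts independently of p53, and I wouldn't choose another pathway yet. Reclone Flag-HOXA5 without the leader, for example in pcDNA3.1, and confirm nuclear localisation by anti-Flag immunofluorescence or fractionation. Then repeat the time course with TP53 mRNA, p53 and p21, including MCF7 as a line expected to respond. If nuclear HOXA5 then causes apoptosis that survives p53 knockdown, examine caspase-8 and caspase-9 activation next.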